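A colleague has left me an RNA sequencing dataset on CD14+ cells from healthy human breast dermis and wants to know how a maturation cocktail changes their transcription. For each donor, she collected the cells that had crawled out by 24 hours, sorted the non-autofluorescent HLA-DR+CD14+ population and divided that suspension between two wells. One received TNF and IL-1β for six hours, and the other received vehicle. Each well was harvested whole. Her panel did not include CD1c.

Does the lack of CD1c matter here? It would if she had compared digested dermis with emigrants. A digest's CD14+ gate holds CD1c− macrophage-like cells alongside CD1c+ dendritic cells, and essentially only the latter crawl out. In that design, a difference in subsets passes for maturation unless CD14+CD1c+ cells are sorted on both sides.

Her two wells, however, came from one suspension, divided after migration and sorting. Whatever selection migration imposed applies equally to both, and harvesting whole wells added no further selection. Reports differ on how purely CD1c+ the emigrants are, which I can check by staining a future batch, but any stray macrophages would have started in both wells in the same proportion. Her CD14 gate is adequate for this question.

I will run the usual paired analysis. After checking library quality, I will fit the counts with donor and treatment as terms, test cocktail against vehicle and control the false discovery rate. I will report the result as the cytokine response of migrated CD14+ cells. Nothing needs sorting again.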